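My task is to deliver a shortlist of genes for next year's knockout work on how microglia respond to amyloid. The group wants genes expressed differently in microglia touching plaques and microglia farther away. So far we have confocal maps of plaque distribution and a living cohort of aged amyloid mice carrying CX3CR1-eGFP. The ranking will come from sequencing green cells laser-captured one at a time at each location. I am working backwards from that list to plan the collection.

By habit I would fix with paraformaldehyde to keep the cells green, but poorer, scarcer RNA could drop weakly expressed candidates off my list. Simply snap-freezing would make the microglia hard to find. The shortlist therefore depends on preserving unfixed brains with sucrose, which keeps bright eGFP cells visible after dehydration and allows RNA integrity numbers above 8.

Each mouse gets a perfusion of 20 ml of phosphate-buffered saline and then 20 ml of 20% sucrose in that buffer. The brain spends the night refrigerated in buffered 30% sucrose before going into −40 °C isopentane. I will cut 8-µm sections, mark plaques with thiazine red during the ethanol series, clear in xylene and vacuum-dry. I need about 400 cells per location per mouse.

Support for this preparation is limited to a single laboratory, so a trial slide must show visible cells when dry and good residual RNA. Before ranking anything, I will look for roughly tenfold microglial marker enrichment over whole tissue, normalized to housekeeping genes. Finalists get in situ hybridization, because adjacent processes also contribute transcripts.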